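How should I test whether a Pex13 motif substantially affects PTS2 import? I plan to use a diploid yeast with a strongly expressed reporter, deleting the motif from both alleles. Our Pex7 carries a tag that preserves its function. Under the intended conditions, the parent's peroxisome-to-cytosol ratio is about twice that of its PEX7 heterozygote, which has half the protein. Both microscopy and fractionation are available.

People will ask about the tag, but you know it is harmless. I would normally hesitate over judging transport by delivered cargo, since a system with reserves can lose much and show nothing. Bloodstream trypanosomes, for instance, grow normally without most of their mitochondrial ATPase. When Pex7 is similarly abundant, one must lower it and look for trapping before dismissing a motif.

That concealment needs carrier to spare. In your conditions, halving Pex7 roughly halves the signal, so a substantial loss of working carrier would show.

Use ordinary imaging at your existing Pex7 level. Induce mutant and parent together, compare ratios across independent cultures, and report the difference with its confidence interval. A tight match would be good evidence against a substantial defect.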